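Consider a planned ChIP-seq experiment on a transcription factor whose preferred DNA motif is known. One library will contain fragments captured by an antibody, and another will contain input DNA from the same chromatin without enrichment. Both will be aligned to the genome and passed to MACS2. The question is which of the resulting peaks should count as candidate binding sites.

Reads at any position come from binding plus background. MACS2 tests their count, k, against an expected background, λ, using the Poisson probability P(X ≥ k). Without a control it estimates λ from the ChIP reads, and with one it uses the control reads. Nothing requires the second estimate to be higher, so a control can add peaks. In one human liver FXR dataset, input expands the list about eightfold at a 0.05 false discovery cutoff. The arithmetic alone cannot say whether such additions are noise or weak binding.

Every call was selected for high k, so height cannot decide either. Sequence supplies independent evidence, which leads to this procedure.

1. Call peaks at `-q 0.05` with and without `-c`, changing nothing else, and discard blacklisted artifact regions.
2. Identify the added peaks by position.
3. Calculate the fraction containing the motif, and the same fraction for matched random regions.

Retain the control if additions are few or clearly enriched. If most are flat and motif-poor, first try a better control, or the no-control list screened for control pileups. Adopt the replacement if it preserves established targets and performs better under the same examination.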